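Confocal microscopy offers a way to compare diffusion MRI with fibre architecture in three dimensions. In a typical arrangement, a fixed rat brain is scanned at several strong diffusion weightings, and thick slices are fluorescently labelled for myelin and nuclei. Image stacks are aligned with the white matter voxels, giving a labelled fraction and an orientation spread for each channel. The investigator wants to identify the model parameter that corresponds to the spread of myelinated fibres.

Better optics do not remove a correlation that belongs to the tissue. Where fibres splay, myelin is usually sparser. Splaying and reduced axonal fraction weaken anisotropy alike, but only the latter moves the direction-averaged signal. A regression on spread alone picks up that small movement through density, so expect it to indicate, with great confidence, that extra-axonal water has displaced axons.

The remedy is one regression, Y = Xβ. Here Y holds each shell's mean and l=2 anisotropy, and X holds a constant plus the centred fractions and spreads of both channels. Scale the myelin spread coefficients by that metric's central 99.8% range to give Δy, and bootstrap its covariance C. Simulate each parameter change or fraction swap to obtain the derivative's mean μ and covariance Σ at the fitted baseline. Rank candidates by the likelihood of Δy under N(aμ, a²Σ + C), integrated over amplitudes a of either sign.

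Experience with confocal data is thin, so verify the match directly. A purely orientational effect leaves every adjusted shell mean nearly constant.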